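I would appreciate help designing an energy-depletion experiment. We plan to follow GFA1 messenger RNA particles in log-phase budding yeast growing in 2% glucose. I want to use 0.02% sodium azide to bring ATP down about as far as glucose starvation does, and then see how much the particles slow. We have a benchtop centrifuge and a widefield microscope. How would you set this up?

Give the azide after a sugar-free wash, which matches starvation's ATP drop of roughly 70%. Simply adding it to the flask is a different treatment, and in glucose-grown budding yeast it slows GFA1 particles about twice as much.

1. Pellet the cells and resuspend them in 1 mL of sugar-free medium.
2. Do four further washes, spinning twice for 2 minutes at 6000 rpm and then twice for 1 minute.
3. Dilute half into 2% glucose medium with 0.02% azide, and half into the same medium without it. Keep both near pH 5.8 and at equal density.
4. Wait 30 minutes, then take a frame every 0.5 seconds for a minute.
5. Fit effective diffusion coefficients, K, and express slowing as 1 − K(azide)/K(control).

Expect about half the slowing that starvation causes. Internal pH also falls by about one unit, so you cannot credit the effect to ATP alone. Use these steps for every replicate, and report the result as slowing by azide after this specified wash.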